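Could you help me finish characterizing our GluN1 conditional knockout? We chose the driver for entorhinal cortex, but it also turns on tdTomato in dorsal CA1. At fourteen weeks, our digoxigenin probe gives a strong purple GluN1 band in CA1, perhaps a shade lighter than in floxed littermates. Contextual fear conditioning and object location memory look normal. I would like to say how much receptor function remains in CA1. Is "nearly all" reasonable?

Not yet. Your observations could coexist with half the neurons lacking NMDA currents, because the remainder may keep the band dark and support learning. That proportion is poorly established, so measure yours.

Patch CA1 neurons from several fourteen-week-old mutants and controls near −77 mV, without magnesium, adding 15 µM glycine and GABA blockers. Confirm spontaneous events, then apply 20 µM NBQX. Count cells with only fast events that vanish as negative. Positive cells, which should include essentially every control, retain slow events that 50 µM D-AP5 removes. Report the negative fraction with its interval.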